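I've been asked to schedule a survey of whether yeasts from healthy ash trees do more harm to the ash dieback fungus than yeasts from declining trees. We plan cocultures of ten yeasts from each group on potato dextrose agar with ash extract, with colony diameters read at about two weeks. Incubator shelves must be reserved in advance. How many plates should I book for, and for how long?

Before counting, I notice that the question is about harm and the only measurement is size. Size accumulates while an organism is growing, and needn't be given back when it dies. A small colony may be waiting unharmed, while a broad one is already dead.

Some yeasts do kill this fungus with only middling inhibition, possibly by lysing it after it has spread. If those are commoner on healthy trees, diameters could make the groups look alike and I'd report no difference. The booking therefore needs a second round, in which the fungus gets a chance to recover.

Killing can depend on the pathogen strain, so I need two. An inactive neighbour alone can give 15–30% inhibition, so I'll add a non-antagonistic yeast as well as pathogen-only plates. That makes 22 treatments, two strains and three replicates, or 132 plates. After reading diameters, I'll transfer one equal plug from each, from a consistent position clear of the yeast, to 132 fresh plates. About two weeks later I'll express regrowth as a percentage of the control and compare the groups on both measures, strain by strain. I'll book 132 places for four weeks and order 264 plates.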